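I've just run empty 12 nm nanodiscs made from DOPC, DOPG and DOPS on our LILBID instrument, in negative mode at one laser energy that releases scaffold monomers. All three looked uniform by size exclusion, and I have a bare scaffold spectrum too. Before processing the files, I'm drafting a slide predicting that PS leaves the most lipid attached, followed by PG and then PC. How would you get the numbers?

Change the slide to predict a tie. Your lipids all have dioleoyl tails, and extra charge or hydrogen bonding does not make more of them stay on the scaffold. For each monomer, measure the full width at half height in daltons, deduct the bare protein's width and divide by lipid mass. Regard these spread-based counts as equal within a lipid or two, unless repeats show otherwise. For a contrasting sample, make dimyristoyl PG discs, which should retain about half as many, and fewer still with a smaller scaffold. Expect dimyristoyl PC to stay high.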